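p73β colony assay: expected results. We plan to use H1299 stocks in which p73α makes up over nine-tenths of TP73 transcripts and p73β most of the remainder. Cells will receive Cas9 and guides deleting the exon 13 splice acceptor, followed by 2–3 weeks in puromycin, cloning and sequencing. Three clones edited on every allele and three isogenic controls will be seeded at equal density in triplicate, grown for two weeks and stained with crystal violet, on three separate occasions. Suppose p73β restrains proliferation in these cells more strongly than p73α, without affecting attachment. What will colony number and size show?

Let's start with what a colony assay needs: adherent cells that grow from sparse seeding and stay put during staining. H1299 cells do all of that, and with attachment unchanged, we can read colony size as growth. Removing the exon 13 acceptor should join exon 12 to exon 14, turning α transcripts into β under the same promoter.

We should ask what else gets converted. Skipping exon 13 also turns γ into ε and ζ into δ. But α and β already account for nearly all transcripts, so those precursors make up a few percent at most. Their products would need extraordinary potency to rival the conversion of over nine-tenths of the pool, making them an unlikely confounder.

We also select and clone before measuring, which could favour cells that tolerate β. That might narrow the difference, but erasing it would require substantial adaptation across independent clones. RT-PCR and a p73 blot can confirm that the switch occurred and expression persists.

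So we expect the edited clones to form smaller colonies, with less total crystal violet staining than the controls. We also expect fewer countable colonies, because slower-growing ones miss the size threshold. Size should be the clearer effect, and number may fall only modestly if the restraint is mild.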